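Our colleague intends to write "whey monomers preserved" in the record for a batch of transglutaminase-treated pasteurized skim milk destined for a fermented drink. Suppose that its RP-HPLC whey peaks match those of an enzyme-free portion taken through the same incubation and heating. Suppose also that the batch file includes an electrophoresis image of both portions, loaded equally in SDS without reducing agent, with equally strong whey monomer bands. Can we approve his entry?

Yes, the entry is justified. Steady peaks would be too little evidence if they stood alone, since transglutaminase-treated skim milk can lose whey monomers without its whey peaks getting smaller. The way to catch that loss is to compare treated and identically heated enzyme-free milk on a non-reducing gel.

The image in this file is exactly that comparison, and it agrees with the chromatograms. His wording also claims no more than the bands support, because it concerns the monomers in this one batch. We should approve the entry as written.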